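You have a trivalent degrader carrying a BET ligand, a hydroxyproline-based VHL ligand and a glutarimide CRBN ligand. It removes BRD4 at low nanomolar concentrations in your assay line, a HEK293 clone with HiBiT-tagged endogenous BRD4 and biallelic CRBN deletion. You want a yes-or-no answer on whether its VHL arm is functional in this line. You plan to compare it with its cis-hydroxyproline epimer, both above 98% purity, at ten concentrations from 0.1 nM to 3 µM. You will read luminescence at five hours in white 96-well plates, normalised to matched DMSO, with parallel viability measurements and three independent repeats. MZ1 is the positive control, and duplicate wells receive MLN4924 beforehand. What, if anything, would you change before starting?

The compound can recruit two ligases, so the first issue is whether one could cover for the other. In ordinary HEK293 cells, the cis epimer could still degrade BRD4 through CRBN and make a working VHL arm look dispensable. This clone lacks both CRBN alleles, so that route is closed and a doubly inactive control would add little.

The epimer keeps the BET ligand and the glutarimide while losing useful VHL binding. It therefore controls for effects of BET occupancy and for any unexpected ligase recruited by the rest of the molecule. Its permeability could differ somewhat, but one inverted stereocentre is unlikely to erase low nanomolar activity across a range reaching 3 µM.

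Purity matters slightly, because one or two percent of the active isomer in the epimer would supply tens of nanomolar degrader at the top dose. That could cause some loss at high concentrations, although the excess epimer would compete for BRD4. The curves should still be separated by roughly fiftyfold or more, which leaves the answer readable.

A hook effect could weaken degradation at the highest doses, but ten points starting at 0.1 nM should capture the active window. Five hours is long enough for BET degradation and short enough to limit secondary effects. Toxicity is covered by the viability measurements, while direct interference with luminescence should appear with the epimer too and persist after MLN4924.

MZ1 shows whether the VHL machinery works in this clone. MLN4924 rescue establishes dependence on a cullin ligase without identifying which one, and the epimer supplies that identification. A VHL knockout or ligand competition would mostly repeat the same answer.

I would run the experiment unchanged. I would call the VHL arm functional if the parent depletes BRD4, the epimer is inactive or far weaker, and MLN4924 restores the signal, with viability intact and MZ1 working. Given that the compound already degrades BRD4 without CRBN, I expect a yes, and I am quite confident this design will settle it.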